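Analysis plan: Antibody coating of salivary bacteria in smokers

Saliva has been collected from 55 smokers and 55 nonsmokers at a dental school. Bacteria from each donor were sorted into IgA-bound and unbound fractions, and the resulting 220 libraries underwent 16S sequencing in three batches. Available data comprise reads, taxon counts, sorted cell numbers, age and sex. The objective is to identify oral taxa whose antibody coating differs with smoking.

Each donor's depth imbalance will be recorded before rarefaction as rel_depth = log2(raw IgA+ reads / raw IgA− reads) and carried into the primary model. Equalizing library sizes alone is insufficient, because the original imbalance can persist in coating scores and be attributed to smoking. Evidence on its magnitude is limited, so its influence will be estimated directly.

After rarefaction and removal of sparse taxa, the IgA Index will be calculated as −(log pos − log neg) / (log pos + log neg), using relative abundances plus a pseudocount. Euclidean PERMANOVA will assess rel_depth and batch, followed by smoking adjusted for both, with permutations restricted to batches. The taxon model will be index ~ smoking + rel_depth + batch + age + sex, with false discovery rate control and bootstrap confirmation.

Imbalance will be plotted by smoking status, and minimal overlap will lead to resequencing or a declaration of confounding. Because imbalance may reflect true coating, it will be compared with sorted cell numbers, and unadjusted estimates will accompany adjusted ones.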